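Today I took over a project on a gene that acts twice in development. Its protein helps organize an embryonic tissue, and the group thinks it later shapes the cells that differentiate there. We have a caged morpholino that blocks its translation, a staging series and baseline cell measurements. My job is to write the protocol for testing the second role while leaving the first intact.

My instinct is to irradiate just before differentiation, but that invites a false negative. The released morpholino must bind, and the existing protein must decay, which can take almost a day. I will therefore start at onset minus 22 hours. For zebrafish photoreceptor polarity, that means 30 hours post fertilization for an onset at 52, with even 42 likely too late. Residual protein probably covers the early role for a while. Since this estimate rests on few genes, I will pilot neighboring times, check tissue organization and stain for depletion at onset.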